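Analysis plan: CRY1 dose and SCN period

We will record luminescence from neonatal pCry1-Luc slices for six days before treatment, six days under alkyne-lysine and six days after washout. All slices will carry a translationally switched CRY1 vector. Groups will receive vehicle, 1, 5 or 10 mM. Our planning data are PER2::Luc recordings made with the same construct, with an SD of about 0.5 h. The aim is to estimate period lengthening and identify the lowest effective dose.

We will first raise every expected non-vehicle effect by 0.7–1 h above its PER2::Luc value. That line carries a modified CRY1 binding partner, and its responses are likely to understate those of slices with native PER2. We therefore predict up to roughly twofold greater lengthening at 5 and 10 mM, and a real response at 1 mM even where the planning data are flat.

The two primary contrasts will compare within-slice period change at 1 and 10 mM with vehicle. Discounting the low-dose effect to 0.6 h, 80% power requires 19 × (0.5/0.6)² + 1 slices, rounded up to 15 per group. The 10 mM group will have 19, because stronger damping may prevent some period fits. Those exclusions will be reported. The 5 mM contrast is secondary.

Lengthening will be accepted if it is sustained across cycles, disappears after washout and is matched by calcium rhythms in the same slices.

Since the adjustment has a narrow evidence base, a pilot of both lines sharing one virus preparation will fix the final sample sizes.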